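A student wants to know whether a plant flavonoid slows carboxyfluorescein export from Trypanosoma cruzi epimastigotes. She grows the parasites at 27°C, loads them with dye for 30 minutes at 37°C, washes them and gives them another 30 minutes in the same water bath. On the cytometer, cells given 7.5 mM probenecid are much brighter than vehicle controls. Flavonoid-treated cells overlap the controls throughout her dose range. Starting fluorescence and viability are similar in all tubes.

**What would most people do first?** They would compare treated cells with vehicle and report no detectable inhibition.

**When would that reading mislead?** It can mislead when epimastigotes are assayed only at their growth temperature, 27°C. Even real inhibitors may barely shift fluorescence there, probably because controls export dye slowly. Such a negative needs testing at 37°C.

**Does that concern apply here?** No. Her loading and efflux both took place at 37°C, and probenecid shows that inhibition was detectable. She should report that the flavonoid did not measurably inhibit export under these conditions.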